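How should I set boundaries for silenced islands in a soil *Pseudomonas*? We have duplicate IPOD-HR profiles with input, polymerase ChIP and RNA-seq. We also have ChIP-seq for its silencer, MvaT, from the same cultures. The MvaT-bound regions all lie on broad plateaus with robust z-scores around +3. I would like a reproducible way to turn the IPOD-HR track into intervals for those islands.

**Best answer:** Most people would start by calling extended stretches of high signal, and that is the right choice for your data.

It falls short when a silencer's complexes are depleted from the phenol-chloroform interphase, which puts its targets below zero. Rok domains in *Bacillus subtilis* behave that way, so the sign has to be established for each organism and protocol. Your independently mapped MvaT regions all sit on positive plateaus, which settles it. You can proceed conventionally.

1. Make two smoothed versions of the robust z-score track, using 256 bp and 512 bp windows.
2. Take the 90th percentile of the 256 bp version as your threshold. The 75th percentile gives a more inclusive set. Both are customary starting values.
3. Place seeds wherever the median of the 512 bp version exceeds the threshold over 1,024 bp or more.
4. Grow each seed for as long as its median remains above threshold, and do not continue past a zero crossing.
5. Keep intervals that appear in both replicates and have little polymerase or RNA. Require adequate uniquely mapped input too, and record poorly mapped repeats as missing data.
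6. Compare the intervals with the rest of the genome for AT content, mobile elements and MvaT binding, using permutations that preserve their lengths. Do this before any filtering on composition, or the AT comparison becomes circular.

Label the intervals supported by your ChIP-seq as MvaT domains. IPOD-HR does not identify the bound protein, so leave any others unassigned.

If you later make a deletion strain, keep these wild-type boundaries and look for increased polymerase occupancy and transcripts within them. Inspect the islands individually, because a few can switch on while the average hardly changes.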